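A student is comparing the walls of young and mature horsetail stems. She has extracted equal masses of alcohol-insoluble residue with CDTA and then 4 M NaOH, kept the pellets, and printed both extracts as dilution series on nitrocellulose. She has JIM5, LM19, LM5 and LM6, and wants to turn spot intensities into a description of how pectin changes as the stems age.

Start with what produces a spot. Suppose the wall holds an amount P of a polymer. CDTA releases a fraction c, NaOH releases a further fraction n, and the rest stays in the pellet. Below saturation, the signals are approximately:

C = a × c × P

N = b × n × P

Here a and b describe how well each extract's polymer sticks to the membrane and binds the antibody.

Probing only CDTA assumes that c is large and similar across samples. Yet a small c looks exactly like a small P. In spikemosses, homogalacturonan, galactan and arabinan epitopes emerge mainly in NaOH. Horsetail galactan and arabinan appear to do likewise, although its JIM5 signal favors CDTA. The horsetail evidence is tentative, so N must be measured.

Omitting JIM5 from NaOH because alkali removes methyl esters assumes that b is zero. However, JIM5 can still detect homogalacturonan after 4 M NaOH. Since neither assumption is safe, the procedure follows:

1. Probe both extracts at both ages with all four antibodies. LM19 recognizes unesterified homogalacturonan and checks whether JIM5 is missing any.
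2. Subtract background from unsaturated spots and scale them to equal starting wall mass.
3. Calculate each antibody's alkali share, N / (C + N). Drop an extract only if its contribution is consistently negligible.
4. Check surprising signals with increasing doses of a polymer-specific enzyme beside a buffer control. Genuine signals should fade.
5. Before calling pectin scarce, measure sugars in the starting walls, both extracts and the pellets. Immunolabeling sections can also reveal unextracted pectin.

Substitution shows that the share equals bn / (ac + bn). It contains unknown response factors and excludes the pellet, so it tells her where to probe but is not a mass fraction. Nor can N reveal native esterification, which the alkali has erased.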